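What does a bulk measurement say about a minority? When the kinase Akt alters a protein complex, it holds only a minute fraction of the copies. Sampling every copy shows almost nothing, whereas capturing the Akt-bound ones reveals a substantial change. In general, a pooled signal gives neither the strength of a subgroup's feature nor its owner.

Worked case.

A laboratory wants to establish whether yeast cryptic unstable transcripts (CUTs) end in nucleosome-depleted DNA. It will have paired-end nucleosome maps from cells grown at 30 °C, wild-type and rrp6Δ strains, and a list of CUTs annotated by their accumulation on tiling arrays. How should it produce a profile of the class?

A class profile pools loci that someone else grouped, and a minority's signal could emerge faintly under everybody's name. The counterpart of the Akt-bound copies is the fifth or so of entries that RNA-seq fails to confirm. Probably because they include stable transcripts, they supply most of a mild 3′ dip, which would prompt a mistaken yes.

No antibody will separate this minority, so sort the entries by retesting what defines a CUT. Collect replicated, strand-specific RNA-seq from both strains and confirm those elevated roughly twofold along their length. Good coverage without elevation argues against membership, while poor coverage leaves it open. Profile confirmed and unconfirmed entries apart, and if the confirmed curve is flat, report no well-defined 3′ depleted region.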